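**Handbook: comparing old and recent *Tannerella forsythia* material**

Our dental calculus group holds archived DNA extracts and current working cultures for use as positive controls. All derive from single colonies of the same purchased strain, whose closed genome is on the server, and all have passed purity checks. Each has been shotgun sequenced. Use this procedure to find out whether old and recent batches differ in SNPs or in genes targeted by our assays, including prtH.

Map these reads directly to the strain's genome. Reference mapping misleads when a community contains an unrepresented relative, as when *Candidatus* Tannerella abscondita in calculus passes for *T. forsythia* without prtH and forsylisin. There, species must first be resolved by assembly and average nucleotide identity. These batches are pure descendants of one sequenced strain, so their identity is already settled.

1. **Trim adapters and poor-quality ends.** Both can prevent alignment or introduce mismatches that resemble variants.

2. **Align every batch to the closed genome with the same settings.** Uniform processing keeps software differences from appearing as changes over time.

3. **Mark duplicates and measure depth.** Copies of one molecule are not independent evidence. Around 30-fold coverage is normally comfortable for a bacterial isolate.

4. **Mask repeats for SNP calling.** Reads that fit several locations produce unreliable calls even when the reference is correct.

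5. **Call variants in haploid mode.** Reasonable starting filters are ten reads at a site and 90% agreement. Review intermediate allele frequencies in the pileup separately, since a new mutation may occupy only part of a culture.

6. **Compare only positions callable in every batch.** Otherwise, missing data may be counted as a difference. Variants common to all batches were probably in the founding stock.

7. **Calculate depth and breadth for each gene.** A true deletion usually leaves an uncovered stretch between normally covered flanks, with reads spanning the new junction.

8. **Confirm suspected losses by PCR across the gap.** Repetitive genes can lose reads during filtering, and AT-rich regions can be underrepresented in degraded extracts.

9. **Record confirmed differences as changes within the strain.** If an assay target is affected, replace the working culture from the earliest stock so that the control remains valid.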